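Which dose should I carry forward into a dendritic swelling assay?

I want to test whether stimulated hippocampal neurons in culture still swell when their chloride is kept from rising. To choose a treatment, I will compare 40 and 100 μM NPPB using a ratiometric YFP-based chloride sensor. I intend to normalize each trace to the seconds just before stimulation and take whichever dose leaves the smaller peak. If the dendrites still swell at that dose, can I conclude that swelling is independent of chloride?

Normalizing to the moment before stimulation is standard, but it hides whatever the drug has already done. In cultured hippocampal neurons, NPPB shrinks evoked responses and also pushes the resting signal up. Your smallest peak could come from cells that have already gained chloride, which would undermine the swelling experiment.

It is tempting to blame that offset on pH. However, it goes away when external chloride is low. This comes from just a few cells whose pH was not followed, but you should treat the offset as potentially real and test it as follows.

1. Collect 4 minutes or more in matched vehicle, and use this as the reference for the entire trace.
2. Apply each dose alone, give it 3–4 minutes to settle, and measure the new resting level.
3. Stimulate, and measure both the additional response and the total height above the vehicle reference.
4. Run the same sequence in 8 mM chloride. Swap NaCl and KCl for 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, and retain 2 mM calcium chloride and 2 mM magnesium chloride.
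5. Compare the resting shifts. Expect the shift to be lost in gluconate, which makes it probably chloride. If it remains, check pH and optical interference, because NPPB is a protonophore and acidification quenches YFP too.
6. Record resting voltage and the response to your stimulus in current clamp. NPPB depolarizes these neurons by roughly 10 mV, and a smaller chloride peak could reflect a blunted stimulus depolarization.

Claiming that depolarization causes the resting rise would also take imaging under gramicidin voltage clamp, since impaired extrusion could produce it as well. You do not need that answer to choose a treatment.

Judge the doses by total signal above the pre-drug reference, and reject any dose with a chloride-dependent resting rise as your way of holding chloride steady in the swelling assay.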